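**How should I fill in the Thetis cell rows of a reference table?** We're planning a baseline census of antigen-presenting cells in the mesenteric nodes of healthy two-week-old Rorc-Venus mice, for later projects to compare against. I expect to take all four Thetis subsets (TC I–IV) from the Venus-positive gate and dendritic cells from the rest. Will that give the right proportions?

**Best answer:** It works for TC II–IV, but your TC I row would be about 40–50% short, because that many lack Venus in these pups. Most of those also stay unlabelled with RORγt-Cre.

Pull out TC I before any Venus split. From live singlets (adding CD45 is sensible), drop anything Siglec-F-high or positive for TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 or Ly6C. Then count NCAM1-positive cells with high MHC class II. Enter that number in your census, with its Venus-positive and Venus-negative percentages beside it.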